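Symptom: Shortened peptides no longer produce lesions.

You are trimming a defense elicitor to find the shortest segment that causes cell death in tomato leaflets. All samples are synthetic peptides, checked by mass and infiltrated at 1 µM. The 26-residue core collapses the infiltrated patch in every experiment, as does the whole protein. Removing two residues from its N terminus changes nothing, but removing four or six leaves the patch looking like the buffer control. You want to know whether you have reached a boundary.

Likely cause: The trimming has removed residues that the peptide needs to kill at this dose.

What to rule out: Green tissue can mislead when an elicitor's core fails to kill as a free peptide, although it may still trigger reactive oxygen species. Such a segment can be lethal when fused to a carrier such as His-tagged maltose-binding protein, and death must then be mapped with fusions. Your synthetic core kills every time, so the free format supports this response. There is no reason to reclone the series.

Action: Continue with synthetic peptides. Order the version lacking three residues to place the N-terminal boundary, then trim the C terminus in the same way. Test a peptide combining both trims, since deletions tolerated separately may fail together. Keep the molarity equal, include buffer and the 26-residue core on each leaf, and score on days two to five in three independent experiments. Report the shortest consistently lethal segment as the minimum for cell death in tomato, as a free peptide at 1 µM.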